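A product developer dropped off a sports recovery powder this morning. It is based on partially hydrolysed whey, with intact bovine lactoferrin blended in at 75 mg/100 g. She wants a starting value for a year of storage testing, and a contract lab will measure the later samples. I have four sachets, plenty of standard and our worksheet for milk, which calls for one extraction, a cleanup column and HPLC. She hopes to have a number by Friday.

The hydrolysed whey catches my eye. This powder resembles partially hydrolysed formula, where plain phosphate may recover nearly everything or only about half, depending on the lab. The cause is untested, so I can't assume that the number of extractions explains it. If the contract lab recovers less than we do, the gap will look like decay in storage. We both need spike checks on this powder, since calibration curves won't expose preparation losses.

I'll set up portions with nothing added and with 25, 75 and 150 mg/100 g added. Each gets homogenised in warm 0.2 M phosphate at pH 8, checked for pH and centrifuged. Then I'll re-extract the residue and pool. A measured aliquot goes onto heparin, followed by a wash and elution in buffer with 1 M NaCl. For HPLC I need wide-pore C4, water and acetonitrile with 0.1% trifluoroacetic acid in both, and detection at 280 nm. My 10–250 µg/mL curve must reach an r² of 0.995.

My spreadsheet will give mg/100 g from C × V × D / (10 × m), using eluate µg/mL, eluate mL, the ratio of total to loaded extract, and sample grams, respectively. Recovery is the increase caused by the spike as a percentage of what I added.

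If I get at least 90%, I'll stay with phosphate alone. Otherwise I'll make a fresh litre of phosphate containing 120.1 g urea, 4.68 g NaCl, 1.49 g disodium EDTA dihydrate and 1.6 mL Tween 20, finally adjusting to pH 6.0. Leaving it at 8 would cost recovery. That is 2 M urea, which heparin capture tolerates. Screening the additives singly could hide their combined benefit, so I'll use them together, still with two or three extractions at this low content.

Only one lab's evidence backs the mixture, so I'll test standard binding and respike. I must also tell her that good spikes don't prove we recover lactoferrin denatured during processing.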